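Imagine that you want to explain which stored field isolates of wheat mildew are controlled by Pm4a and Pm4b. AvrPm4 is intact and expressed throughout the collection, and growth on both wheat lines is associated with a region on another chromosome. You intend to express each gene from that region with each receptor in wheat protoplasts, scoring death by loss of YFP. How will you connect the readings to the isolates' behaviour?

A protein that blocks cell death shows its effect only where something is causing death.

**1. What would the intended screen miss?**

It would miss SvrPm4, the suppressor to which natural Pm4 virulence mainly maps. SvrPm4 causes no death with Pm4b alone, so it looks like any irrelevant gene.

**2. Which wells would reveal it?**

First confirm that receptor plus AvrPm4 kills the protoplasts, relative to receptor alone. Then add each candidate's virulent and avirulent alleles separately to both backgrounds, keeping DNA equal with GUS plasmid. Look for more YFP than receptor plus AvrPm4 gives. SvrPm4 from virulent GBR_JIW2 reduces death in cells stably overexpressing Pm4b, whereas the allele from avirulent CHE_96224 does not.

**3. Can a Pm4b result stand for Pm4a too?**

No. Carriers of the GBR_JIW2 allele are virulent on both, but direct suppression of Pm4a has yet to be shown, as has suppression by other variants. Run the AvrPm4-containing wells separately for each receptor, using the alleles your isolates carry.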